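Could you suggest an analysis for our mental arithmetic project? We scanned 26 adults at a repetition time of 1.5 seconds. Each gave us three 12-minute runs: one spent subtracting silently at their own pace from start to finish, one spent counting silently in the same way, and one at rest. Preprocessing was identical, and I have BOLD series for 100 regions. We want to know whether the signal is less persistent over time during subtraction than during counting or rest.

Use ordinary detrended fluctuation analysis on each whole run. Extra care is needed when a condition lasts only seconds and its pieces must be joined, because joining tends to raise the task's Hurst exponent towards that of similarly cut rest. Each of your conditions fills an unbroken run of 480 volumes, so nothing needs joining, and intact rest is the right reference.

1. Subtract the mean from each regional series and take its cumulative sum.
2. Divide the result into windows of s volumes, remove a quadratic trend from each, and calculate the root-mean-square residual, F(s).
3. Plot log F against log s, starting with sizes from about 10 to 100 volumes. Choose a range that is straight in all three conditions, and take the slope as H.
4. Compare conditions within participants, region by region, correcting for multiple tests.

Confirm that shuffling the time points gives H near 0.5 and that head motion is similar across runs. You can then read a lower H during subtraction as weaker persistence over the fitted scales.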